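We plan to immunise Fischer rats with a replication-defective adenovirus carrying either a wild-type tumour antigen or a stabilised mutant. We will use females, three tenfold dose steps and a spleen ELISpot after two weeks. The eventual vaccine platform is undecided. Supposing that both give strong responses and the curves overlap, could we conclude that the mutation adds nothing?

Every group gets its antigen from the same high-output source. When a protein is far more plentiful than usual, an assay can stop distinguishing good performance from poor. Seedlings that overproduce a working phosphate transporter, for example, leak as much phosphate as those lacking it, probably because some strays to the cell surface. Native expression shows that it corrects the leak.

Your source of excess would be the vector. In mice, adenovirus can conceal a mutant's advantage throughout a titration, possibly because dilution cuts the number of producing cells without cutting each one's output. In rats this is only a suspicion, but overlapping curves would support a tie just for that vector and species. You might be discarding an improvement.

To find out, compare the pair in a weaker format. The mouse starting point is 1.5 µg of mRNA in lipid nanoparticles, as intramuscular prime and boost. Adjust it until wild-type responses in rats are measurable but well below adenoviral ones. Drop the mutant only if the confidence interval there also excludes a worthwhile gain.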